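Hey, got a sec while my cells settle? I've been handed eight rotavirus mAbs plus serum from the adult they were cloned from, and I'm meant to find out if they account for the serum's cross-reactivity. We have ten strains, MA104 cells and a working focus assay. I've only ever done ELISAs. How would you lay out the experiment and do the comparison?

I'd titrate the serum, each mAb and a pool of all eight against all ten strains, then compare which strains they neutralize. The dilutions will feel familiar from ELISA. The new part is keeping virus input consistent, so practice with one strain and the serum first.

1. Titrate each stock to give about 100 to 200 foci per well. Activate with trypsin as your protocol specifies, typically 10 µg/mL for 30 to 60 minutes at 37°C.
2. Heat-inactivate the serum at 56°C for 30 minutes. Make eight threefold dilutions in duplicate, starting at 1:50 for serum and 30 µg/mL for the mAbs and equal-parts pool.
3. Include virus-only and uninfected wells on every plate, plus an irrelevant mAb and a known neutralizer for each strain. Allow about three plates per strain, and run them together.
4. Incubate virus with antibody for an hour at 37°C, then add to confluent MA104 cells for another hour. Wash the cells with serum-free medium beforehand, because FBS inhibits trypsin and can reduce infection.
5. Wash, incubate for about 14 to 18 hours, then fix and stain as usual.
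6. Normalize to the virus-only wells and fit serum ID50s and mAb IC50s. Repeat on another day, recording negatives as beyond the tested range.

For the comparison, make a heatmap of samples against strains. If the pool covers the serum's strains with a similar potency ranking, the mAbs can reproduce its breadth. Strains that only the serum neutralizes usually point to missing specificities, but check the curves, since an active mAb that levels off below 50% has no IC50. If several curves do that reproducibly, repeat the comparison across all strains using the concentration giving 20% inhibition. That cutoff is provisional for rotavirus, so raise it if your irrelevant mAb's scatter reaches it.

Matching patterns doesn't prove those antibodies dominate in the serum. For that, deplete serum with the relevant antigen and retest, or use a competition ELISA as easier supporting evidence.

Before starting, find out what the mAbs bind. VP4 and VP7 antibodies can neutralize in this format, whereas VP6 antibodies often cross-react widely by ELISA but usually score negative here.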